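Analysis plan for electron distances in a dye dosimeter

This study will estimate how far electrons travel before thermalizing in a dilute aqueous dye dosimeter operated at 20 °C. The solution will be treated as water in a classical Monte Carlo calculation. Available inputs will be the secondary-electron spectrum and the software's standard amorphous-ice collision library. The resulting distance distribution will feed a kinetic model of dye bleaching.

The primary analysis will replace the library's elastic component with liquid-derived mean free paths and their associated angular distributions, using σ = 1/(nλ) at 33.4 molecules per nm³. Inelastic inputs will be retained. Ice elastic values yield slow-electron distances exceeding radiolysis estimates, and uniform rescaling leaves the lowest and highest energies poorly described.

Since results are not consistent between laboratories, both elastic sets will be tested in dye-free water, with assumed anion capture on and off and other inputs fixed. Photoinjection distances will serve as the reference below 2.5 eV. At 8.0–14.1 eV, electron–partner separation, including local ejections, will be compared with the radiolysis root-mean-square radius of 6.9–8.3 nm. Continuous-slowing-down ranges will provide an approximate reference above several hundred eV. Agreement with any tuning target will not count as validation.

Failure of both sets will prompt a review of energy loss, capture and distance scoring. Ice will be retained, with sensitivity reported, if it meets every benchmark. If it overshoots and the liquid set fits better, the bleaching model will use the liquid results.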